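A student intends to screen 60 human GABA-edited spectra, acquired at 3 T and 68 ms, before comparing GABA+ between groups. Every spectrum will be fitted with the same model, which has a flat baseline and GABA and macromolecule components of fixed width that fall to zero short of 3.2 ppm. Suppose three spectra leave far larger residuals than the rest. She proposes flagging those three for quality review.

**When is residual size a poor guide in edited spectra?**

It can mislead when one chooses between models and a flexible component absorbs signal that does not belong to it. With no 3.0 ppm macromolecule component, a GABA peak allowed to widen can cover the 3.2 ppm feature. The residual then looks excellent, even though the estimates can track grey matter less well.

**Does that concern apply to her screening?**

No. Her peaks have fixed widths and stop short of 3.2 ppm, and her flat baseline cannot bend into them. She is also comparing spectra under a single model, so no fit has more freedom than another. In that setting, an unusually large residual is a valid warning of a bad spectrum or a signal missing from the model.

**What should she do with the three spectra?**

She should flag them as proposed and inspect them for ordinary problems, such as subtraction artefacts, lipid contamination, poor shimming or an unexpected peak. She should then apply her usual exclusion criteria and proceed with the group comparison.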